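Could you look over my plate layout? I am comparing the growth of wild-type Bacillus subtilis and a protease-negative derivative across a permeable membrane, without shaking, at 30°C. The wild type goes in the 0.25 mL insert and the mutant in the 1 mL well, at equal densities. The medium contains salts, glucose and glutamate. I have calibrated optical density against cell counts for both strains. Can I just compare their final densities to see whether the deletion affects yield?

Comparing final densities is standard, and it can mislead when an essential nutrient comes only through a shared enzyme. Non-producers then drain what producers pay to release. Your mutant fraction, from density times volume in each compartment, is 1/(1 + 0.25) = 0.8. With protein as the sole nitrogen source, that could stop both strains growing measurably, whereas reversing them would give 0.2 and should support both.

Your medium, however, supplies glutamate and glucose, which both strains use directly. Growth does not depend on the protease, so go ahead as planned.

Set up independent replicate cultures with medium blanks, and initially allow three days. Confirm that the readings have levelled off, then compare blank-corrected densities. Expect both strains to grow, with little or no mutant advantage, because protease costs very little under these conditions.

Reports on enzyme sharing differ among organisms, with some mixtures catching up with or beating pure producers. If you ever switch to protein, check several ratios and substrate concentrations through to plateau. For this plate, your ordinary comparison is enough.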